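Fluid-filled brain ventricles enlarge with age. Large ones may both dilute spinal fluid proteins and contaminate MRI measurements of nearby tissue, so people with large ventricles can appear to show a link between low protein and tissue damage.

Similarly, a wheat leaf has one water content, yet some infrared indices rate its underside wetter than its top, probably because structure also affects reflectance. In both cases, anatomy seems to enter a number that is read as something else.

**Worked case**

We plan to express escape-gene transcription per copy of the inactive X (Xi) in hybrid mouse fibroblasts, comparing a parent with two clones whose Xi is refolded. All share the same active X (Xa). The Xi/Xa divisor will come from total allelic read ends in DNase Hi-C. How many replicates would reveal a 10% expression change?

The divisor is a contact count from differently shaped chromosomes, and any contribution from shape will recur in every replicate. Like the leaf's underside, the Xi reads high: intrachromosomal pairs inflate it, probably through folding. Edited clones can read about a tenth above their parent, creating a false drop in expression per copy as large as the effect sought.

Ventricle size can be entered as a covariate, but here the remedy is to change the count. Use only interchromosomal pairs, omit Xi–Xa pairs, and divide Xi/Xa by the corresponding allelic ratio on balanced autosomes. Do this for each library, without scaling to the parent, and choose replicate numbers from the variance of the corrected expression values.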